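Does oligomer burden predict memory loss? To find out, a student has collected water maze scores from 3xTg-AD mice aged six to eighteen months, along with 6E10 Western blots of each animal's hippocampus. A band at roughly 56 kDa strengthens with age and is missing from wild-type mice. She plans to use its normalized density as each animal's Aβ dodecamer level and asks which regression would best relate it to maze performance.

Start with what generates the predictor. After background correction, density = Aβ signal + any signal caused by the human tau transgene. Wild-type mice lack both terms, and age can raise both, so neither comparison separates them. The regression could therefore credit Aβ with tau's effects.

Isolating the second term requires mice with human tau but no human APP. Such lysate can give a 55 kDa 6E10 band, though tau cross-reaction remains unconfirmed. Blot an age-matched control containing at least as much tau first. If the band appears, withhold this predictor until identified. Subtraction fails because lines differ in tau.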